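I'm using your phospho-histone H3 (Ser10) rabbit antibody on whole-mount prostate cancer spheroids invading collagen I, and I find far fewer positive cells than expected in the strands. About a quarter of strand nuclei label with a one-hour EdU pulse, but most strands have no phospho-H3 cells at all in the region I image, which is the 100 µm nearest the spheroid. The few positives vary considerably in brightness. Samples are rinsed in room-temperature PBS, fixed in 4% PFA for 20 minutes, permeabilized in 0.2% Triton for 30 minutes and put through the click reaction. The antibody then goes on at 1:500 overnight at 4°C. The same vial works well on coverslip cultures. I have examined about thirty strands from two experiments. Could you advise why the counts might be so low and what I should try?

Your counts may well be normal. Mitosis lasts under an hour, against roughly eight for S phase, so 25% EdU labeling predicts only about 2 to 3% mitotic cells. With ten nuclei per strand, most strands would have none. Brightness also varies normally, from speckled in late G2 to intense at metaphase, then fading after anaphase.

To check, find metaphase plates by DNA stain alone. If they are all positive, the staining works. Pool 1,000 or more nuclei per condition, imaging whole strands including tips. In some models, cells drift tipward in G2 and divide ahead of where they replicated DNA. Yours may not, so compare both markers by position. Nocodazole at 100 ng/mL for four hours provides a positive control.

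If mitotic figures are negative, especially deeper ones, try 0.5% Triton for an hour and primary for 48 hours. Include a sample without the click reaction, and fix directly in warm PFA without rinsing.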